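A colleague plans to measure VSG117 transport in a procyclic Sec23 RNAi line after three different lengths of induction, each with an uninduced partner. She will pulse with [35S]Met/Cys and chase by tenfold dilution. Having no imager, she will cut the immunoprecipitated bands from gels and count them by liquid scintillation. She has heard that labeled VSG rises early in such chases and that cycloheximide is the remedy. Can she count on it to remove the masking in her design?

Yes. In these cells, a chase begun by dilution alone lets labeled VSG rise for approximately 30 minutes, covering up early loss of the full-length form. Transport then appears slower than it is. Cycloheximide given as the chase begins removes this masking and makes half-times fittable. The extra radioactivity is in the VSG band itself, so a scintillation counter registers it just as an imager would.

Her procedure should run as follows.

1. At each induction time, she should starve the induced culture and its partner in Met/Cys-free medium for 15 minutes at 27°C, at 10⁸ cells/mL.
2. She should pulse each with 200 µCi/mL label for 15 minutes.
3. The tenfold dilution should go into complete medium that already contains cycloheximide. People normally use 10–100 µg/mL final, and her chosen dose must be the same throughout. Treating only induced cells would leave the controls looking artificially slow.
4. She should withdraw equal aliquots at 0, 10, 20, 30, 60, 120, 180 and 240 minutes, and immunoprecipitate VSG separately from cell lysate and medium.
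5. After electrophoresis, she should excise the full-length and fragment bands separately, prepare all slices identically for counting, and subtract the counts of a blank slice.
6. To confirm her dose, she should total the VSG counts from cells and medium over the first hour. An increasing total calls for adjusting the dose and repeating the run.
7. She can then fit the decline in full-length counts, read off the time at which half remain, and compare each induced culture with its partner.

She should go ahead with band counting and include cycloheximide at time zero in all six chases.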